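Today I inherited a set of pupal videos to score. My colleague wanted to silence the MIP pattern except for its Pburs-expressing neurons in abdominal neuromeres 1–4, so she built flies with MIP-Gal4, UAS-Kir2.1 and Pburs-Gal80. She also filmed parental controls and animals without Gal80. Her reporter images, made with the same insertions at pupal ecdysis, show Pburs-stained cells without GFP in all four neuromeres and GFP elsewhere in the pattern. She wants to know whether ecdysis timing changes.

She picked the Gal80 named for the cells she wanted to spare, so I should ask whether it is strong enough against her driver. That choice goes wrong when the promoter delivers less Gal80 than the cell's Gal4 requires. CCAP-Gal80 has this weakness with MIP-Gal4 in these very neurons, and the remedy is to borrow the promoter of a co-expressed gene.

Her line, though, is Pburs-Gal80, which does suppress MIP-Gal4 there. Her images confirm it in each segment she cares about, at the stage she filmed, and the target cells still express. The obvious line is the right one, and I have no crosses to redo.

I will mark pre-ecdysis onset and ecdysis onset in each video and subtract the first from the second. Animals that never switch will be recorded as such, so they do not vanish from the analysis. Then I will compare her experimental group with the parental and no-Gal80 groups, and report any shift from the parents as the effect of silencing the Pburs-negative part of the MIP-Gal4 pattern.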